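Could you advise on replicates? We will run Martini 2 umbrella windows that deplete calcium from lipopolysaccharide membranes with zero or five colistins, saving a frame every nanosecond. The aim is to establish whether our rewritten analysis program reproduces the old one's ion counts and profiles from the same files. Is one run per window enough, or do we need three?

Driving a system along one coordinate can also alter its physical state, and replication won't expose that if every copy does the same. Here, calcium depletion may well freeze the headgroups and their water, sooner with five colistins. Anyone asking how colistin affects binding could get the direction wrong, and would first need density maps and phosphate fluctuations from each window.

Your comparison, though, is between two programs reading identical coordinates. A frozen frame has a definite ion count just as a mobile one does, and any distortion of the profile reaches both programs equally.

One run per window is enough, with no screening for freezing. Give both programs the same cylinder, switching function, bins and solver tolerance. Compare counts frame by frame, then compare profiles after aligning their zeros, and investigate any difference beyond numerical tolerance.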